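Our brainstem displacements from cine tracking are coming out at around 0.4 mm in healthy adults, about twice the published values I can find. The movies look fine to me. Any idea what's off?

With a factor of two, I would first suspect scaling or a mismatch in definitions, neither of which would show in the movies. You are right to question it, as healthy brainstem values are usually around 0.1 to 0.25 mm.

These are the causes I would check, in order:

- The pixel size may be wrong. If the scanner interpolates twofold and you multiply by the acquired voxel size, displacement doubles exactly. Use the spacing of the images actually tracked, allowing for any resampling.
- You may be reporting a different quantity. Peak to peak motion can be up to twice the excursion from the mean position, and a voxel maximum can easily double a regional mean. Match the paper's reference frame, direction and region, since the medulla moves more than the midbrain.
- The tracker may be following CSF or the basilar artery, whose brightness changes resemble motion. Erode the mask by one or two voxels and keep the smoothing window clear of the cisterns.
- If you use phase-based optical flow, acquired voxels coarser than about 1.8 mm can inflate displacement, possibly by mixing more CSF signal into tissue. If yours are that coarse, scan one volunteer at both your resolution and 1.2 to 1.8 mm, with the same smoothing in millimetres, and see whether the value falls.
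- The whole head may be nodding with each beat. Track the clivus and subtract its motion.
- Noise or drift may be accumulating. Register every phase to one diastolic reference, and average signed displacements before taking a magnitude.

The quickest test is to shift one frame by a known 0.2 mm using Fourier interpolation, taking the spacing straight from the DICOM header, and run the pair through the whole pipeline. Getting 0.4 mm back points to scaling or the tracker. If you get 0.2 mm, plot the signed head to foot displacement of the central pons. You should see a brisk caudal movement in systole and a slower return to baseline. A value that falls with erosion implicates the boundary, while a similar curve in the clivus implicates head motion.

If it still reads 0.4 mm, scan three to five volunteers with DENSE or phase contrast at about 2 to 5 cm/s. Many published values come from those methods, so this gives you a direct comparison.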